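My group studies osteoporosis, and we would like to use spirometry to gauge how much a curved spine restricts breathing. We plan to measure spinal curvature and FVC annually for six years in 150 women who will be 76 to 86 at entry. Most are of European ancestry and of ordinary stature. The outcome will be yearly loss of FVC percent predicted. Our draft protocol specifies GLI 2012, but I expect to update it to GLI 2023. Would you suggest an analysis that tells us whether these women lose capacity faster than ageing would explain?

Your answer depends on how much decline the reference allows for ageing. Between 65 and 95, GLI 2023 predicts a relative annual FVC decline about a quarter to a third slower than GLI 2012. A woman who exactly follows the 2012 curve therefore loses percent predicted every year under the newer one. After about 78 at average height, her GLI 2023 prediction also exceeds that of every 2012 ancestry group, so switching lowers her score despite European ancestry.

Before amending the protocol, calculate both references across your participants' heights and expected visit ages. Compare litres and annual decline, calculated as 100 × (prediction now − prediction a year later) / prediction now.

Then score every visit twice as 100 × measured FVC / predicted FVC, once with GLI 2023 and once with GLI 2012 Other. Other averages the four groups and preserves the 2012 trajectory, although that does not establish that it is more accurate.

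Report both slopes, and describe any excess loss seen only under GLI 2023 as dependent on the reference.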